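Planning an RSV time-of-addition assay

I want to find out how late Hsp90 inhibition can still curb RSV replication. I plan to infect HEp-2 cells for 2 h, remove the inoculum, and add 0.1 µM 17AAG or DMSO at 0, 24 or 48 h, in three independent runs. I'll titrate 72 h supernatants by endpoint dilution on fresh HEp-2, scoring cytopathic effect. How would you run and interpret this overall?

Run it broadly as planned, comparing each addition time with its own DMSO control. The latest addition that reproducibly lowers the titre tells you how long treatment can be delayed and still reduce the 72 h yield. Expect the largest reduction at 0 h, a smaller one at 24 h and the least at 48 h.

Define time zero as inoculum removal, wash away unbound virus, and use an inoculum low enough that control monolayers survive to 72 h. At each addition time, change the medium in both drug and DMSO wells and save what you remove. This matters most at 48 h, because virus already released would otherwise remain in the harvest and mask inhibition of new production. Harvest and store all samples identically, since RSV loses infectivity readily, and measure viability in uninfected wells given the same drug exposures. Report the log10 reduction against matched DMSO for each of the three runs.

Some 17AAG will travel with the supernatant onto the indicator cells, but 100 nM becomes 0.1 nM at a thousandfold dilution and 0.01 nM at the next tenfold step. RSV grown in HEp-2 usually reaches its endpoint in that range or beyond, where the drug is too dilute to matter. Carryover would only affect samples with endpoints in the first dilution or two.

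An RSV cycle takes roughly a day, so the 24 and 48 h additions act on cultures containing cells at different stages of infection. A reduction at those times means that Hsp90 inhibition can curb an established infection, although it does not identify which step in the cycle is affected. Later additions also give shorter exposures, of 48 and 24 h compared with 72 h, so a weak effect at 48 h can simply reflect less time to act and less replication left to prevent.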